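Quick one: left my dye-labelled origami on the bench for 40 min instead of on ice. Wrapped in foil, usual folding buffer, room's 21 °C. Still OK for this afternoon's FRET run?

Yes, go ahead. DNA origami is stable at 21 °C in its usual folding buffer for far longer than 40 minutes, and the foil protected the dyes. Put it back on ice, still covered, and run it as planned.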